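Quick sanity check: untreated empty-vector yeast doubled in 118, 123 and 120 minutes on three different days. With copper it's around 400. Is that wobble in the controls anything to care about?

No, that's very good reproducibility. Your controls average 120 minutes with a standard deviation of about 2.5, or 2%, while copper adds roughly 280 minutes.

Carry on, keeping an untreated control in each run and comparing copper with that day's value. Expect the copper numbers to scatter more, since small dose differences matter at that level of inhibition.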